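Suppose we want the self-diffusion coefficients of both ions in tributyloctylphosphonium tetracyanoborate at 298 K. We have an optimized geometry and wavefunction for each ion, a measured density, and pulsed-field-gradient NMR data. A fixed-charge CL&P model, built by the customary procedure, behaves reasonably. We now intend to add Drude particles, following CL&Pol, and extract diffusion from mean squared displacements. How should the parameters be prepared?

A simulated diffusion coefficient is one sixth of the long-time slope of the mean squared displacement, so it reflects how easily ions escape their neighbors. That depends on local electric fields, which in a Drude model also induce dipoles, μ = αE. The induction energy, −αE²/2, grows with the square of the field.

Conventional CHELPG charges are fitted to the potential outside the ion, which only weakly constrains buried boron and carbon. Induced dipoles may amplify the resulting errors. This explanation is unproven, but the practical risk is large: polarized tetracyanoborate can aggregate and slow both ions roughly four- to sevenfold, despite a reasonable fixed-charge model.

We therefore derive charges directly from the electron density ρ.

1. Give each atom its share of the superposed free-atom densities, w_A = ρ⁰_A/Σ_J ρ⁰_J.
2. Integrate to obtain its Hirshfeld charge, q_A = Z_A − ∫w_A ρ dr.
3. That charge omits the atomic dipole, m_A = −∫(r − R_A)w_A ρ dr. Replace this with nearby charges satisfying Σ_J δ_AJ = 0 and Σ_J δ_AJ(R_J − R_A) = m_A.
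4. Add the corrections each atom receives. The results are atomic dipole moment corrected Hirshfeld (ADCH) charges, which Multiwfn calculates from the anion's wavefunction.
5. Average equivalent atoms and require q_B + 4q_C + 4q_N = −1, without scaling. Enter these values before adding Drudes, so that q_core + q_Drude = q_ADCH.
6. Scale only cation–anion Lennard-Jones well depths, and verify the generated coefficients. Weakening like-ion attraction too leaves the liquid underdense and diffusion ten to twenty times too fast.

Before production, compare density and diffusion with the measurements, and look for anion–anion contacts that grow in the radial distribution function upon polarization. These checks matter because support for the recipe is limited to a narrow range of phosphonium tetracyanoborates at 298 K.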